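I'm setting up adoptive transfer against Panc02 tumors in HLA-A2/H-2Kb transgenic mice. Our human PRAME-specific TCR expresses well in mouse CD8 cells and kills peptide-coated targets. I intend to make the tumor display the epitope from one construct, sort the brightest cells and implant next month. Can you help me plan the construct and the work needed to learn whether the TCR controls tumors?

Going straight from sorting to implantation could give you a false verdict against the TCR. An A2/Kb single-chain trimer made with mouse β2m can elicit no response from otherwise effective T cells, whether it carries Y84A or the Y84C disulfide trap. Brightness cannot rule that out.

Your most important decision is to use **human β2m, leave Y84 alone and introduce H74L**, numbered on the mature heavy chain. These are supported as a package, so H74L may prove unnecessary, and position 84 variants might work alongside human β2m.

Place the PRAME epitope directly behind the human β2m leader. Follow it with a 15-residue glycine-serine linker containing no cysteine, mature human β2m and a 20-residue glycine-serine linker. End with the membrane-anchored heavy chain, comprising A2 α1 and α2 and Kb α3. Order the same construct with an irrelevant peptide too. Don't count on full-length PRAME as a fallback, even ubiquitin-tagged, because mouse cells may not present the epitope from it.

Then work through these checks.

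1. Retest your T cells on peptide-pulsed Panc02 expressing the heavy chain alone, using IFN-γ first if HLA staining is dim. Any later failure then points to the construct.
2. Detect both trimers at the surface through their human β2m.
3. Assay killing and cytokine secretion against each, with undiluted supernatant among your samples so you don't miss a faint signal.
4. If nothing responds, swap β2m species and groove substitutions in separate constructs, and let specific activity decide.
5. Run a TCR that hardly binds, to see whether Panc02 displays enough antigen to reward even poor receptors.
6. Implant modified and parental cells in the transgenics and compare growth. Human β2m need not prevent engraftment.

Experience with this design is limited, so treat it as unproven for PRAME until these checks pass. Even successful tumor control will leave natural processing untested.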